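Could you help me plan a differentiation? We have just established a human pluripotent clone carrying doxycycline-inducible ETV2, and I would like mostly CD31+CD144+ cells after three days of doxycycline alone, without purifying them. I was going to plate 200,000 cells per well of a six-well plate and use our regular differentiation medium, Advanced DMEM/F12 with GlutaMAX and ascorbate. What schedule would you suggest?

Change the medium first. Yours contains insulin, which reduces purity during ETV2-only induction, and it could leave roughly two-thirds of your cells without both markers. Buy plain DMEM/F12 and leave out serum, ITS and B-27.

Also plate ten times as many cells, about 2 million per well, on Matrigel in mTeSR with 10 µM Y-27632. The next day, rinse the nearly confluent monolayer and give the plain medium with 1 µg/mL doxycycline, refreshing daily. At 72 hours, expect fewer cells than you seeded but over 95% double-positive. Clones vary, so verify yours by flow cytometry.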